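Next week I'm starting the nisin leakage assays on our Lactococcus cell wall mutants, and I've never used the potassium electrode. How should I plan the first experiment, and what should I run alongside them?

Use the first day to learn the electrode and find a working dose on the parent strain, and leave the mutants for the second. Condition the electrode as its manual directs, then calibrate with KCl from about 10 µM to 10 mM in your assay buffer, at assay temperature and constant stirring. Expect roughly 55 to 59 mV per decade, flattening at the low end. Check that the reference isn't leaking KCl into the sample, and use a potassium-free outer filling solution if it has a double junction.

Grow cells in GM17 to an OD600 of about 0.5, wash twice in potassium-free buffer, such as 50 mM MES adjusted to pH 6.5 with Tris, and keep them concentrated on ice for no more than a couple of hours. Dilute to an OD of about 1 at 30 °C, add 10 mM glucose and wait for a steady baseline. Add nisin and record for five to ten minutes, trying 10 nM, 100 nM and 1 µM before narrowing the range. Make the stock in 0.05% acetic acid in low-binding tubes, remembering that the common commercial powder is only 2.5% nisin and mostly salt.

Alongside, run a vehicle addition for spontaneous leakage, nisin without cells for electrode artefacts, and a boiled aliquot of each suspension for total potassium. Convert millivolts to concentration, then express release as a percentage of the pool remaining at nisin addition, since mutants may hold different amounts. Rinse thoroughly between runs because nisin sticks, and avoid detergents, which can damage the membrane.

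For the comparison, use three independent cultures, include complemented strains if available, and run the parent first and last to catch ageing or drift. Measure nisin MICs in parallel to see whether leakage tracks sensitivity. If the electrode proves troublesome, measure potassium in rapidly filtered samples by flame photometry, or use DiSC3(5) when depolarisation is an adequate readout.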